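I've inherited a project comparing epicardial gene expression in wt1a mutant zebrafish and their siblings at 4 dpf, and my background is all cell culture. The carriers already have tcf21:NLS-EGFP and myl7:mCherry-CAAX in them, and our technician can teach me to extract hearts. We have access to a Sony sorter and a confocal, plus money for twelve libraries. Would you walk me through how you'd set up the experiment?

I'd sequence six mutant and six sibling pools, paired by clutch and sort day.

First, image and genotype an incross at 4 dpf, counting green nuclei by heart region, because mutants may retain only outflow tract epicardium. If so, regional differences would mimic expression changes, so compare outflow tracts alone or use imaging and HCR instead. Check whether edema reliably identifies mutants; otherwise, genotype fin clips at 3 dpf.

Pilot with 50 to 100 extracted hearts, since tcf21 also labels other tissues. Dissociate with collagenase and trypsin, then sort live, GFP-positive singlets into lysis buffer using a 100 µm chip. Bring nonfluorescent and single-color controls. Include dim mCherry cells if confocal sections confirm they're epicardial: some ventricular epicardium can be weakly red, so excluding it probably overrepresents the outflow tract.

Aim for 1,000 cells per pool, prepare low-input libraries together, and sequence 25 million reads each. Include clutch in your DESeq2 model, and validate hits before edema develops, since it can itself alter expression.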